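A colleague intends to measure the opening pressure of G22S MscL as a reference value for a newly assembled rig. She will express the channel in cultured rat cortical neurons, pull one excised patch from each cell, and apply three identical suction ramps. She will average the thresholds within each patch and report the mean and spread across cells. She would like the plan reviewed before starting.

Threshold readings arise when suction stretches the membrane in the pipette enough to open its channels. On an intact neuron, this can produce either small partial bursts or a larger, cleaner full response. For G22S the partial threshold is about twice the full one, and it is almost the same as wild type's. A cell-attached comparison of variants therefore needs its sweeps sorted by waveform before anything is averaged.

Her patches, however, will be excised. In that configuration G22S opens at about 70 mmHg, close to its cell-attached full threshold. She is already making the measurement that would be used to check a sorted cell-attached result, and she has no contrast between variants to lose. Long runs of repeated ramps would add little to her reference value.

The rest is routine. She should calibrate the pressure transducer, keep pipettes similar, reject leaky seals and define onset the same way throughout. Taking one patch per cell gives her the right unit of replication. She should proceed with three ramps and average them.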